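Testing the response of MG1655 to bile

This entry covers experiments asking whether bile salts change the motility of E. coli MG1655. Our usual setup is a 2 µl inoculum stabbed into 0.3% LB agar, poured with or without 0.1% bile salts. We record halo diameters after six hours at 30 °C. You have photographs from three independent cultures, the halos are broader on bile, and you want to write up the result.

Expose the cells first, then compare them on bile-free plates. Even 0.1% bile salts may loosen the gel enough to broaden halos.

1. Grow mid-log cultures with and without bile, so only the cells encounter it.
2. Wash gently, inoculate identical plates immediately, and measure early to limit recovery. Matching halos cannot exclude a response that faded.
3. Film unwashed cells in their own broth. Trust this most, because exposure continues without agar.
4. Compare bead sinking in both original recipes, because evidence for softening comes from just one bile preparation.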